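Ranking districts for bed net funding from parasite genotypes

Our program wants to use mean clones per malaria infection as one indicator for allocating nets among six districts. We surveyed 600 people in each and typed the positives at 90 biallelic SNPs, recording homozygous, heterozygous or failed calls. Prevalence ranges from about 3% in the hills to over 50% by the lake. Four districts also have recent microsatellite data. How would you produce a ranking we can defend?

One quick fit with a large upper bound everywhere could push a quiet district up your ranking. At low transmission, THE REAL McCOIL's categorical method can give single-clone samples estimates in the teens without a single heterozygous call, particularly if they have many failed or minor-allele calls. The first step below matters most.

1. Set each district's maxCOI to the highest clone count its microsatellite data credibly support, with the starting value M0 inside that bound. Standardize this rule and let the numbers differ. For the two districts without such data, report results under several caps.

2. Count infected, genotyped people. At 3% prevalence, 600 participants yield about 18, short of the default 20 samples required per locus, so the hills need more sampling.

3. Record each sample's proportions of failed, heterozygous and homozygous minor-allele calls. Be suspicious of big estimates with few heterozygous loci.

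4. For an estimate of m clones, average 1 − p^m − (1 − p)^m over that sample's called loci, where p is the allele frequency. This is the heterozygosity expected for unrelated clones. Compare it with what you observed.

5. Change the caps and starting values, then compare individual estimates, single-clone calls and the ranking. Increase a cap when samples reaching it are heterozygous enough to support more clones. Leaps among homozygous samples are artifacts.

6. Do not impose a tight cap by the lake. At high transmission, even a cap of 20 tends to overstate moderate counts and understate the highest, creating a false peak in the mid-teens. Consider varcoding there: divide each sample's distinct non-upsA DBLα types by the number recovered per single-clone control, about 45. With gene dropout, expect it to run low by roughly a third.

These recommendations rest on simulations with known maxima, and the cause of the inflation is unresolved. Choosing field caps can be circular, and low ones hide complex infections, so show the funders which ranks survive your reruns.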